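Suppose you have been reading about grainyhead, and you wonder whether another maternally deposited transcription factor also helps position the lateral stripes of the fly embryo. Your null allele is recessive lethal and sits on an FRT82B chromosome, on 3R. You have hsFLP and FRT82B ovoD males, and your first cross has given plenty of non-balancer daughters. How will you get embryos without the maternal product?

Use ovoD as usual. With grainyhead you would have to sort embryos by loss of GFP, because the common 2R ovoD chromosome is lethal over grh, probably through an insertion in that gene. But you are using a different chromosome, and the daughters you need are alive. So repeat the cross with hsFLP present, give the larvae one to two hours at 37°C on two successive days, and mate the mutant/ovoD females. Provided their unshocked sisters lay nothing, the eggs you collect come from mutant clones.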